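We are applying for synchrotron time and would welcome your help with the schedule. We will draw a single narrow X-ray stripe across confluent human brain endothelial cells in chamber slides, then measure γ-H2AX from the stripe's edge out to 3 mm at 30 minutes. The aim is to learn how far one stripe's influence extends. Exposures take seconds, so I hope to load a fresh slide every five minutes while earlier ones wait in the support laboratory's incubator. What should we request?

Request more than half an hour of hutch time per loading, because each slide should remain where it was exposed until it is fixed. Moving partly irradiated brain endothelial monolayers lowers the 30-minute counts about 1.5–3 mm from the field, relative to its edge. You might expect agitation to extend the stripe's influence, but your quick turnover would make it appear smaller. Shams making the same trip would miss this, having no induced damage signal to begin with.

Here is the schedule I would submit.

1. Fit a warmed holder to the sample stage and use CO2-independent medium to maintain temperature and pH. Obtain approval to handle fixative in the hutch.

2. Mount and align each slide, then allow it to settle and rewarm. Handling at this point is fine.

3. Deliver the stripe and leave the stage parked for 30 minutes. Do not drive it to the unloading position or shift it to expose another chamber. Protect this step above all others when time gets short.

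4. Fix the cells in the holder. You can then take them anywhere for staining.

5. Put shams through the same routine. Count foci blind, subtract sham background and plot the result against distance from the edge.

If you later want a four-hour endpoint, it is not known whether the loss persists that long. Before using the support laboratory for that wait, run transported and undisturbed slides, both with shams, on at least three independent occasions. Keep medium, holding conditions and fixation time alike, even if you use a heated carrier. Score coded slides for the sham-subtracted percentage of positive nuclei in a predefined distant band, without scaling to the edge.

Accept a consistent transport routine if both sets are clearly above shams and agree within a predefined margin. If they differ, abandon transport or declare the bias, and if the result is unclear, leave slides in place.

For this application, budget for the full wait and fix on the stage.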